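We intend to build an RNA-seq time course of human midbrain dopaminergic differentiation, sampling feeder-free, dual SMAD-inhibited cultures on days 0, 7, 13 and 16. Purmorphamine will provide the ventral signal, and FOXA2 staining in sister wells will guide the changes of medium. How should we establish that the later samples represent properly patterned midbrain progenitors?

FOXA2, LMX1A and OTX2 percentages can plateau while EN1 still depends on purmorphamine: in one human line, and possibly others, continued exposure greatly enlarges the day 13 EN1-positive fraction. A marker that reads alike under both schedules cannot choose between them. Hence FOXA2 cannot time withdrawal, and the useful measure is EN1/LMX1A double-positive cells divided by total nuclei. Measure that before sequencing. If only EN1 falls short, test 2 µM purmorphamine through day 16 against usual withdrawal, and sequence whichever reproducibly scores higher with FOXA2 and OTX2 intact.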